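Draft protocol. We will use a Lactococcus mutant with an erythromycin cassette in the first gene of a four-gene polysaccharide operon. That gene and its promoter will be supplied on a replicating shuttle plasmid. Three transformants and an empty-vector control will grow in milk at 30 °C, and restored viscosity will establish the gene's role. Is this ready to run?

Comments. Not yet, because the replacement part matches the site of the damage. Matching DNA can recombine, so an addition may mend more than intended. Here a crossover could put the plasmid's promoter ahead of three genes that the cassette may have silenced, and their work would be credited to the first. The empty vector has no such match.

Even a replicating, single-gene plasmid can restore downstream expression in every clone, probably by this route. It is only a suspicion in Lactococcus, so add these steps.

1. Measure downstream transcripts by RT-qPCR in wild type, mutant, vector control and transformants, from the milk cultures being assayed.
2. Test transformants for repair with primers outside the cloned region, and for integration by vector-to-chromosome junction PCR.
3. Credit the gene if viscosity recovers while downstream genes stay silent. If their expression returns, credit only the operon.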